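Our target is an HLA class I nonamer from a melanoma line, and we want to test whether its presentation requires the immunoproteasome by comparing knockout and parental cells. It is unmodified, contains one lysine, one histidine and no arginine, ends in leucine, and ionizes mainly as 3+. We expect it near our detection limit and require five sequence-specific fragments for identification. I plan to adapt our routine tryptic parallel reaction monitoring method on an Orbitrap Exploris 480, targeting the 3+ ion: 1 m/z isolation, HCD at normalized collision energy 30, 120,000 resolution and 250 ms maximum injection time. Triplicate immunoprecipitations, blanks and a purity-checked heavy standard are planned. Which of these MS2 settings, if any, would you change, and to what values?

I need five informative fragments from very few ions, so I should check both how many ions I collect and what becomes of them.

At 120,000 resolution the transient takes 256 ms, so a 250 ms fill uses that time almost fully. Alternating light and heavy scans takes a little over half a second, giving ample points across an ordinary peak. Lower resolution would gain no ions at that fill time, and I have no evidence yet that longer fills are needed.

The 1 m/z window will trim the isotope envelope, but it retains the monoisotopic ion and limits background. A labelled leucine or lysine shifts the 3+ standard by about 2.3 or 2.7 m/z, safely outside it. The purity check and blanks cover light contamination and carryover.

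That leaves collision energy, inherited from tryptic peptides. Those are typically 2+, with a C-terminal lysine or arginine holding charge and supporting a good y series. My peptide carries three protons on just nine residues, with only the N-terminus, lysine and histidine to hold them. With no arginine to sequester a proton and strong charge repulsion, it should fragment easily. The terminal leucine also offers no charge anchor, so I will need both b and y ions, including doubly charged ones.

Does normalization take care of this? It scales for m/z and charge, but knows nothing about sequence or proton mobility. At 30, I expect primary fragments to break further into immonium, internal and very short ions, which do little for identification. An abundant standard could still show five good fragments while the endogenous peptide falls short. Worse, a modest decrease in the knockout could then look like complete loss of presentation. Replicates would not recover those fragments.

I would therefore lower the normalized collision energy to about 20, keeping 1 m/z isolation, 120,000 resolution and 250 ms. Since the optimum is unmeasured, I would first run the heavy standard from 14 to 30 in steps of two, choose the energy that maximizes the fifth-strongest sequence-specific fragment, and use that value for light and heavy peptide in both cell lines.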